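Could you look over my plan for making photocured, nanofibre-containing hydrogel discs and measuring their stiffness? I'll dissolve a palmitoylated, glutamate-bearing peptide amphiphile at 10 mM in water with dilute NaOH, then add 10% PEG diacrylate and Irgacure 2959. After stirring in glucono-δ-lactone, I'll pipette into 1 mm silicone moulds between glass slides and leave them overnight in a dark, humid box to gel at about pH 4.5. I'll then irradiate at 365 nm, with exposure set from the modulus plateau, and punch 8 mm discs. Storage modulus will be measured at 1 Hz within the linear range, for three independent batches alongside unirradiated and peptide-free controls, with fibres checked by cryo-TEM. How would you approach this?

Storage modulus will reflect everything that bears load in the disc, including the peptide fibres, the covalent PEG network and any interaction between them. A stiff disc alone would not demonstrate fibres, since 10% PEG diacrylate can gel by itself. However, the peptide-free control measures that contribution, and cryo-TEM checks the structure independently. Likewise, if curing failed, acid-induced assembly could still give a gel, but its modulus would resemble that of the unirradiated control.

The order of the chemistry appears sound. Acrylate esters hydrolyse in strong base, but the dilute NaOH is largely consumed in deprotonating the peptide, and the lactone then lowers the pH. Overnight storage near pH 4.5 should cause little hydrolysis. Addition of peptide nucleophiles to acrylates is also unlikely to matter, since no thiol is described and any free amines would become protonated. Darkness limits premature initiation, while the humid box limits drying that would raise the modulus.

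Irgacure 2959 absorbs weakly at 365 nm, and fibres may scatter some light. Nevertheless, the layer is only 1 mm thick, ordinary glass transmits this wavelength well, and exposure is set from the modulus plateau. That plateau is unlikely to reflect early exhaustion of an initiator that photolyses so slowly. Mild acidity and gluconate should not prevent radical polymerisation. Oxygen entering through the silicone may inhibit curing at the rim, but the slides cover both faces and punching leaves that rim behind. Finally, PEG diacrylate could alter peptide assembly, but the planned imaging addresses this, and the aim is to measure the resulting composite.

None of these risks is strong enough to justify a change, so the work should go ahead as planned. There is good reason to be fairly confident that it will yield fibre-containing discs and a meaningful storage modulus at 1 Hz in their as-prepared state.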